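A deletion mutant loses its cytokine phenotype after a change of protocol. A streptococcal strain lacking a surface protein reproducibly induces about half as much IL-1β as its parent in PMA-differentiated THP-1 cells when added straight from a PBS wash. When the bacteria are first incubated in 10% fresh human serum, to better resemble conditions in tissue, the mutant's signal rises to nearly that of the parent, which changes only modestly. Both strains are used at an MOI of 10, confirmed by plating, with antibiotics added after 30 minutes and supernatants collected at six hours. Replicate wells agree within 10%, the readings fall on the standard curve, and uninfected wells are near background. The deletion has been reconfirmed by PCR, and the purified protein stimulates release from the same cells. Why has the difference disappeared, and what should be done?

My best bet is that serum has changed how many bacteria the cells take up. Many streptococcal surface proteins, including M protein and PspC, limit complement deposition. Without one, the mutant would be coated more heavily with C3 fragments and phagocytosed more efficiently, so extra bacteria could compensate for less IL-1β per bacterium. That fits the mutant rising while the parent barely moves. Plating the inoculum confirms only what you added. However, streptococci can also trigger IL-1β from outside the cell, so higher uptake alone won't settle it.

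Alternatively, serum antibodies or complement change signaling, dampening release or making the protein redundant, or the parent is already near the cells' maximum response.

I would run both strains after PBS, fresh serum and the same serum heated at 56°C for 30 minutes. Coat for 30 minutes at 37°C, wash, and infect at MOIs of 3, 10 and 30. In parallel wells, wash and lyse the cells after 30 to 60 minutes of antibiotic, then plate for intracellular bacteria.

- If mutant uptake rises disproportionately in fresh serum, and heating restores the cytokine gap, complement is probably responsible, through either uptake or signaling. Adjust the inocula and compare IL-1β at matched uptake in fresh serum, where a masked deficit should reappear. Or test both strains with and without cytochalasin D, confirming that it blocks uptake. If release is unchanged, don't attribute the result to uptake.
- If heated serum also closes the gap, suspect antibody and try IgG-depleted serum.
- If the mutant enters poorly from PBS and serum brings it level, the protein probably promotes attachment, which opsonins replace.
- If the gap returns only at low MOI, the response was saturated, so work at the lower dose.

Colony counts reflect killing and chain length as well as uptake, so use inside/outside staining if they are ambiguous. Spinning bacteria onto the cells at about 300 g for five minutes helps equalize contact during such a short infection.

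Keep both protocols and add a complemented strain for the final comparison. Your PBS result still stands, and the serum result may have revealed a second function for the protein.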